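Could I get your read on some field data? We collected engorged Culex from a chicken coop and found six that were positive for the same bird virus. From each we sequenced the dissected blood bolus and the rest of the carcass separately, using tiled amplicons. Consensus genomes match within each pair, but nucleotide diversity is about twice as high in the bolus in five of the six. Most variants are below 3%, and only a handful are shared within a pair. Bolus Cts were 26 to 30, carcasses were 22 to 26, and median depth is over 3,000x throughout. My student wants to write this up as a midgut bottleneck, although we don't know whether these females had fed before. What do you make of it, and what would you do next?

I wouldn't call this a bottleneck yet. The boluses have roughly 16-fold less template, which inflates apparent diversity regardless of depth, and mostly unshared variants below 3% look like amplification noise.

The direction is also doubtful. More virus in the carcass suggests an established infection from an earlier feed, so the bolus may not be the source population and could contain the mosquito's own virus.

1. Resequence both compartments in duplicate from independent reverse transcriptions, ideally with at least 1,000 copies each. Keep variants above 3% in both replicates.
2. Dilute carcass RNA to its paired bolus Ct and sequence alongside. If diversity doubles, input explains your result.
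3. Compare all twelve substitution types between compartments. Blood may oxidise guanine, creating false low-frequency G-to-U calls, though this is uncertain for natural meals. If boluses show an excess, recalculate both compartments' diversity without G-to-U.
4. Test any saved legs for dissemination, which would support earlier infection.

Demonstrating a bottleneck would take controlled feeds with a sequenced input.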